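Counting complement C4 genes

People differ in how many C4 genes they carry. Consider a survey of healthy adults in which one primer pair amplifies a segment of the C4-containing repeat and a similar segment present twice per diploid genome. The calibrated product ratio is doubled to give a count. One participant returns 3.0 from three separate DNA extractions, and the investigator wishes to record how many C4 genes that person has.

Two genomes can produce this result. One has three copies. The other has four, one of which carries a variant that prevents a primer from working. Fresh extractions cannot distinguish them, because the variant is present in every extract. Closeness to an integer is equally unhelpful, because a whole copy is lost.

The proper record is therefore "3 detected, 4 not excluded". Three remains the likelier value and should not be adjusted on suspicion.

To decide, count at other positions in the repeat. Use multiplex ligation-dependent probe amplification, or about three paralog ratio tests whose primer sites do not overlap and whose references differ. Agreement supports three. If the others give four, suspect dropout and investigate before averaging. Amplify with flanking primers, clone, and look for a variant in about a quarter of target clones. Then confirm that those clones fail in the original assay while normal ones amplify.

The risk grows with copy number. If each copy fails independently with probability q, the chance of an undercount is 1 − (1 − q)^N for N copies. Since q varies with primers and population, it must be measured locally.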